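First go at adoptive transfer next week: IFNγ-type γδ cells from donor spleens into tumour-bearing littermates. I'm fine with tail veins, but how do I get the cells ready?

I'd sort CD27+ γδ T cells, the IFNγ-biased subset, and inject them fresh the same day. Expect roughly 50,000 to 100,000 per spleen after sorting. A reasonable starting dose is 100,000 to 200,000, so budget two or three donors per recipient and add their lymph nodes to boost the yield.

- Mash the tissue through a 70 µm strainer into cold PBS with 2% FCS and 2 mM EDTA. Lyse splenic red cells for one to two minutes, then wash.
- Fc block and deplete with biotinylated anti-TCRβ, CD19 and CD11b plus streptavidin beads, which saves hours of sorting.
- Stain for 20 minutes on ice and sort live, single CD3+ TCRδ+ CD27+ cells through a 100 µm nozzle into medium with 20% FCS. Rerun a few, aiming for 95% purity.
- Wash twice in sterile PBS at 400 g for five minutes, leaving a little liquid because the pellet is barely visible. Count afterwards, looking for 90% viability.
- Resuspend at 100 µl per mouse with 20% spare, filter and keep on ice. Inject within an hour or two, mixing and warming each dose just beforehand.

Check that your colony is inbred or well backcrossed, since littermates on a mixed background can reject each other's cells. Match the sexes too, randomise recipients by tumour size and include a PBS group.

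If you need millions of cells or repeat doses, expand the sorted cells on plate-bound anti-CD3 and anti-CD28 with IL-2 and IL-15, allowing one to two weeks and accepting a more activated product. Without a sorter, a γδ bead kit works, but it carries over IL-17 producers.

Do a practice prep this week to learn your yield, and check IFNγ and IL-17 after four hours of PMA, ionomycin and brefeldin A. If you want to find the cells afterwards and have no congenic marker, CellTrace Violet will cover the first few days.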